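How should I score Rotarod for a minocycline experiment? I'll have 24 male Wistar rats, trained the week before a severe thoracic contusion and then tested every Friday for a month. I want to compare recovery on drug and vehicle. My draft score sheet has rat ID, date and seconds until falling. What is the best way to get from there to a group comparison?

Add a blind-scored column for "grasped with forepaws", and fix that criterion, a retry limit and your analysis rule now. Some trained rats don't grasp after this injury, and 0 s makes them look like rats that tried and fell. They may be unwilling or unable, so don't just delete them. Analyze with and without their zeros. If they do well on retry, or match rats that stay on in locomotor score, weight, pain signs and grip, try treating persistent non-attempts as missing. Otherwise, keep the zeros in your main result.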